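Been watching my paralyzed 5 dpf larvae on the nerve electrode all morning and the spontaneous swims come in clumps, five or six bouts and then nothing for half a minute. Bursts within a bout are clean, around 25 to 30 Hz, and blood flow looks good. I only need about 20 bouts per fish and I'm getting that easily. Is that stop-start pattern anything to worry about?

No, that pattern is normal. Paralyzed larvae at 5 dpf often swim in clusters separated by tens of seconds of silence, and 25 to 30 Hz is right in the range for spontaneous slow swimming. With clean bursts, good blood flow and 20 bouts coming easily, I'd keep the prep exactly as it is.

Record continuously through the pauses, and take your bouts from at least three or four clusters, since neighboring bouts tend to resemble each other. Use the same selection rule for every fish, such as the first 20 after ten minutes of settling, and keep lighting and temperature consistent because both affect swimming. If you report interbout intervals, show the distribution or give the gaps within and between clusters separately, as a single mean describes neither well.

The time to retire a fish is when circulation slows or the silences keep lengthening and it stops responding to a light change or gentle touch. Yours sound healthy, so carry on collecting.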